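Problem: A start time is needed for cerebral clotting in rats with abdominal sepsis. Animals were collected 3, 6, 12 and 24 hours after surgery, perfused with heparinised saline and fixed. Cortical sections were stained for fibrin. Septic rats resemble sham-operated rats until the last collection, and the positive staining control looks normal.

Reporting 24 hours could put onset too late. Early coagula may drift or attach loosely, so flushing can remove them, and flushed shams cannot expose that loss.

Remedy: Repeat the early times without heparin or perfusion. Image fluorescent fibrinogen in living septic and sham rats, counting moving and stationary aggregates separately. Alternatively, pilot immersion fixation, counting fibrin-specific aggregates against unperfused shams fixed after an equal delay.

Check: Washout is likely but unproven, so perfuse and stain the imaged brains. Coagula seen only during life indicate a stage your sections miss.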